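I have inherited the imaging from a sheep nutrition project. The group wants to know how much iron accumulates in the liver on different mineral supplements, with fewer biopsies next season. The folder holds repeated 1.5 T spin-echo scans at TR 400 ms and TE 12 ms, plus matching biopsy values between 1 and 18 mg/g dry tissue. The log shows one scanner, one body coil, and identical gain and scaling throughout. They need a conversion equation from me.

My first instinct is to express liver relative to muscle, but what would that buy me? A ratio cancels a scale factor shared by both tissues, and here that factor hardly moves. Meanwhile, all the variation in muscle would land in my predictor. Short TR with iron below about 34 mg/g is where that trade looks worst. Perhaps muscle's long T1 leaves its signal weak and unsteady, though that explanation is untested. At TR 1200 ms I might expect a slight benefit. At 400 ms, I will start with liver by itself.

First, I will draw a box about 10 mm on each side in even-looking liver on a central slice, away from vessels and artifacts. Its mean is S. I will also read a matching paraspinal box so I can test my choice.

Next, I will fit ln(iron) = a + b × S, logging only the iron. Passing–Bablok regression will do for a first line, and b should be negative because iron darkens the liver. Since the sheep appear repeatedly, the final fit needs a mixed model with a random animal effect and residual variance that changes with signal. The equation I hand over is iron = exp(a + b × S).

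Then I will put liver/muscle through the same model and compare residual scatter over 1 to 18 mg/g. Rank correlations could match even if one measure is much noisier. The ratio stays only if it cuts the error.

The case for skipping muscle rests on sparse evidence that does not cover sheep. I will therefore withhold each animal's entire record in turn, predict its iron and plot the percentage differences from biopsy.

Finally, I will ask for routine phantom scans and write the settings beside the equation. S has arbitrary units, so a different gain, coil, scaling or scanner next season would invalidate it.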